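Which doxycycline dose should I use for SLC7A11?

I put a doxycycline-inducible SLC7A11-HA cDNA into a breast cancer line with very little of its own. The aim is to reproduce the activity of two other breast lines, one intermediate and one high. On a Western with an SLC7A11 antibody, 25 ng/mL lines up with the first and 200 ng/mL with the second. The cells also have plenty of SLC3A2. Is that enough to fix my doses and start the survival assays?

Best answer: Both doses are likely to be too low. Protein made from an added SLC7A11 construct tends to support less cystine uptake than an equal amount of the native protein, even at intermediate levels. The favoured explanation is that it competes with other transporters for SLC3A2 to get to the membrane. A strong SLC3A2 signal does not tell you how much is available, and a whole-cell Western cannot tell you where SLC7A11 ended up.

Set the doses this way.

1. Widen the titration so that some doses give bands clearly stronger than each reference.
2. Seed that series, the parental line and both references in 12-well plates, with spare wells for cell counts and lysates. Avoid stress, since peroxide raises uptake and intracellular glutamate depletion lowers it.
3. Run a time course to find the linear range. Then assay everything together in medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well, with erastin or knockout controls. Wash, lyse and count.
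4. Work out background-corrected counts per cell and divide by the parental figure. Roughly two- to fivefold is a guide for moderate lines and tenfold for high ones, but your references set the targets.
5. Adopt the doses that hit those targets, even if the lanes look excessive, and name the conditions by uptake.
6. Graph uptake per unit of total protein against normalised band intensity to see your own shortfall.
7. Check that each condition behaves like its reference. At 1 mM hydrogen peroxide, moderate uptake can protect and high uptake can worsen death. Glucose withdrawal is less informative because both levels become sensitive.

Don't simply scale your doses by a guessed factor. The effect is known from only a few C-terminally tagged lines, and the tag or cell background may contribute. If you need the cause, measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.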